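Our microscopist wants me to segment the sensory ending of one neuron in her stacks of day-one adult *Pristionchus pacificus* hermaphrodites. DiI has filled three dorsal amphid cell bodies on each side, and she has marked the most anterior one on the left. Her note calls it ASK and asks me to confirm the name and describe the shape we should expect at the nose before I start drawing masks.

The marked cell leads the row in *P. pacificus*, where that position most likely belongs to ADF. Her label fits the *C. elegans* order of ASK, ADL, ASI. Here ADF fills while ASI does not, giving ADF, ASK, ADL. A mask drawn for ASK's single cilium would omit much of the ending.

To confirm, I will look for ADL's axon leaving the rear cell, bypassing the amphid commissure and branching dorsally and ventrally after entering the ring laterally. DiO should fill that cell alone within the trio. Counting two forward should bring me to hers, which should express *Ppa-odr-7*, with *Ppa-odr-3* in the cell between.

Then I will segment a large, irregular bulb about 14 µm behind the nose tip, calibrated on a few stacks, plus two cilia extending into the channel. They may be bundled too tightly to separate. I will trace continuity with the soma, since the non-filling AWA also has two. The label will read "putative ADF (AM9)," as that homology rests largely on shape.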